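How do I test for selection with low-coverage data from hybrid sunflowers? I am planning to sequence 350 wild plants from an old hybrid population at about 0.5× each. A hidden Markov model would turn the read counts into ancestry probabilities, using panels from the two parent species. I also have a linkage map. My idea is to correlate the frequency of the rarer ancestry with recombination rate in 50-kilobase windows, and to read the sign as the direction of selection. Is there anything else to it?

Yes. First find the scales at which your ancestry map survives a change of software. At that coverage, the model fills in much of each plant's ancestry, and a single window correlation blends its errors with real patterns of many sizes.

For Neanderthal DNA in people of European descent, maps from different programs are in good accord above several megabases and weak accord at tens to hundreds of kilobases. Some even correlate negatively with recombination at the finest scales. If that happens in your plants, you could get the direction of selection wrong. You will have to measure where the boundary falls for sunflowers.

1. Calculate frequencies twice, from mean posterior probabilities and from thresholded calls. A mismatch signals trouble, but a match does not clear you.
2. Run a second program suited to low coverage on the same plants. This is the step that matters most.
3. Interpolate all maps and recombination rates onto one even grid. Consider capping extreme rates or taking logs of highly variable ones.
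4. Apply the maximal overlap Haar wavelet transform to each chromosome. At every position, take half the difference between the means of two adjacent blocks, for block widths of 1, 2, 4, 8 and more grid points.
5. At each width, correlate the coefficients between maps, and between each map and recombination. Weight chromosomes by length, and obtain jackknife errors by removing one chromosome at a time.
6. If a fine-scale correlation is negative, simulate hybrids without selection using your linkage map, generate reads at 0.5×, and run both programs. A negative value in the calls but not the true ancestry shows program bias, so do not read yours as selection. If none appears, selection is still a candidate.

Programs can share a bias, so agreement is not proof. Still, proceed at scales where they agree and the recombination correlation holds across maps. If others fail, the first option to try is dropping those from your conclusions.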